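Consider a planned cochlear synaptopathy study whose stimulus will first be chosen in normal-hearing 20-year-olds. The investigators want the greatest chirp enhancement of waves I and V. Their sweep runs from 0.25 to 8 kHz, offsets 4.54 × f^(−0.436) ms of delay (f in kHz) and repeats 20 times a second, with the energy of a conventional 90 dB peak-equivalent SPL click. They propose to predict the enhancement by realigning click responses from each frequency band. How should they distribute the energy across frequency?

The scalp response is a sum over cochlear bands. For a click, write it as C(t) = Σ r_k(t), where r_k is band k's waveform. A chirp offsets the travelling-wave delay, moving each band by a time d_k. Allowing its size to change by a factor g_k gives, approximately,

H(t) = Σ g_k r_k(t + d_k).

Realigning click responses sets every g_k to 1. Only timing then matters, and favouring the widely dispersed low frequencies looks attractive. That calculation can never show a band shrinking, so g_k must come from recorded chirps and clicks of the same spectrum and energy.

Under these conditions, g is about 1.4 below 0.5 kHz for white and pink spectra alike. In higher bands it stays near 1 for white, but drops to as little as two thirds at the base for pink.

Pink therefore has the same apical multiplier and smaller basal ones. Its wave-V enhancement is much weaker, and wave I gains little or nothing, while white enlarges both. The investigators should spread the energy as a white spectrum and record a matched click alongside it.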